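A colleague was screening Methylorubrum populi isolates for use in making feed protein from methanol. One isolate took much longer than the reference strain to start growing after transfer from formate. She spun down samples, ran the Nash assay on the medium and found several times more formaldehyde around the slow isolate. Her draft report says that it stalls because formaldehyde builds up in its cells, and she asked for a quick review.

The conclusion is premature. Cells that lose metabolites easily can lag and release this much formaldehyde while remaining normal inside. She should restart both strains near OD600 0.2 for sufficient biomass and pellet 5 mL every two to three hours. She should drain and bead-beat the pellets, assay them with Purpald, and divide the formaldehyde recovered by total cell volume, counting colonies alongside. Internal excess with falling viability would support her explanation, whereas normal levels and steady counts would undermine it. Evidence comes from a related species, so her reference strain must define normal.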